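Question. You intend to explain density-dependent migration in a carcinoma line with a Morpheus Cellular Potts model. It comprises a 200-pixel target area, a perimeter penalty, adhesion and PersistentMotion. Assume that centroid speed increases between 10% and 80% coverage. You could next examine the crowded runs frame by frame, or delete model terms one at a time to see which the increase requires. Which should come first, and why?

Model answer. The model regulates how large each moving object is, but not whether it is continuous. Constraints on totals leave arrangement open, so an object under force may satisfy them in several pieces. Deleting terms cannot readily expose this, because an artefact has necessary ingredients just as a mechanism does.

A cell here can own about 200 pixels while they lie on both sides of a neighbour. Such passage through other cells is a probable source of excess speed at high coverage. Removing propulsion might abolish the increase simply by ending the breakage, and we would wrongly announce that persistence produces cooperative migration.

Inspection comes first, as the increase may reverse when cells are kept connected. Give every cell a distinct colour, and support the viewing with a count of components per cell at each coverage, corrected for periodic boundaries. Repeat the range from 10% to 80% with ConnectivityConstraint added and nothing else altered. Check that single cells still travel realistically, and try several plausible propulsion strengths and contact energies. Begin deleting terms only if intact cells still accelerate with crowding.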